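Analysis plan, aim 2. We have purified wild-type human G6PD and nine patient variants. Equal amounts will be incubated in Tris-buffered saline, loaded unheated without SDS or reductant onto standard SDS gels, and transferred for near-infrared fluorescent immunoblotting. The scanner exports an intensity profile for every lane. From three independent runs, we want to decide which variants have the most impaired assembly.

We will score excess slow dimer as a defect. Functional G6PD dissociates to about 70% monomer here, whereas variants with impaired structural NADP+ binding persist as slower, dysfunctional dimers. Rewarding total dimer could therefore favor the worst proteins.

Integrate the top, middle and bottom dimer peaks near 116 kDa separately, along with the monomer. Subtract background and divide each by their sum. Flag variants with more top dimer and less monomer than wild type. Because results differ between laboratories, check the pattern with defective K403Q, and confirm flags by activity and size-exclusion chromatography.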